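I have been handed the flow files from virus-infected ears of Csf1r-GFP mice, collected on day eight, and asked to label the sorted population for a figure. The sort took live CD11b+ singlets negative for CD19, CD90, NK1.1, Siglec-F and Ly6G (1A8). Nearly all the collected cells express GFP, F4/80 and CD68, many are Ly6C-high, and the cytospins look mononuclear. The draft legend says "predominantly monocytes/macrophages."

Could anything else look like this? In inflamed skin, late-arriving Ly6G+ cells can carry these markers and appear mononuclear, which matters whenever they remain in the population being named. Here, however, the sort excluded them with the specific clone 1A8. They cannot account for the signal, so I can read the markers and morphology in the ordinary way. I will keep "predominantly monocytes/macrophages" for the sorted cells, list the gates in the legend and send the figure on.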